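## Cut at about 10 µm

In free-floating sections of fixed liver, the restriction digestion step of Hi-C works poorly above about 10 µm thickness. Cutting 50 µm sections for easier handling therefore leaves the chromatin poorly digested. Cut at 8–10 µm, which withstands the full protocol, including hot SDS.

Micrococcal nuclease (MNase) digests even 50 µm sections well, so it cannot validate thickness. This is not a like-for-like comparison, because the enzymes differ in size, cutting specificity and how digestion is scored. The larger restriction enzyme may diffuse poorly through fixed tissue, but thick sections could instead be insufficiently opened by SDS or receive too little enzyme for their chromatin.

## Prepare the sections

1. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, then quench with glycine. Under 3 h leaves liver too soft to section well. Suitable fixation gives clear nucleosomal bands with MNase.
2. Cut 8–10 µm vibratome sections in ice-cold PBS.
3. Lyse on ice for 20 min in buffer containing 0.2% Tween-20.
4. Treat with 1.2% SDS at 65°C for a full hour, since shorter treatment gives poorer digestion. Follow with 1% Triton X-100 at 37°C for 15 min.
5. Digest overnight at 37°C.
6. Fill in with biotin for 2 h at 37°C and ligate for 8 h at 25°C. Together, these extended times improve ligation, which should give a sharp high-molecular-weight gel band.
7. Stain and microdissect afterward, if needed.

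From whole sections, expect roughly two-thirds to nine-tenths of deduplicated pairs to be valid, with liver near the top of that range. Thin sections cut through nuclei, so when microdissecting liver macrophages, collect a little over two nuclear profiles for each cell's worth of DNA, about 6 pg.

## How far this holds

The limit applies to MboI in mouse liver fixed as above, and the thin-section protocol also works in mouse brain cortex. Sections thicker than 50 µm probably digest poorly too. Other tissues, enzymes, fixations or SDS treatments might shift the cutoff, and thicker sections remain necessary for keeping most nuclei whole.

If you need thicker sections or are changing tissue, enzyme or fixation, take matched amounts of 10, 20 and 50 µm sections from one block through the full SDS step and restriction digestion. Run the de-crosslinked DNA on a gel beside undigested controls, and go thicker only if digestion is as good as at 10 µm and ligation also works.

By default, cut at 8–10 µm and judge digestion with your actual restriction enzyme.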